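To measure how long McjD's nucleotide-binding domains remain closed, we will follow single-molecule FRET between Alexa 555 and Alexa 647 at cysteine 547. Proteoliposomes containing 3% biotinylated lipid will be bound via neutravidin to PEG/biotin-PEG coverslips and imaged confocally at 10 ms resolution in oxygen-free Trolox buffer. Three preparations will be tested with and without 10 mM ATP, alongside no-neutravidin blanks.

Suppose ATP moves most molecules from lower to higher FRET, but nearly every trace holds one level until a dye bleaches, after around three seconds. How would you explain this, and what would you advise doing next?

The shift with ATP tells me that most transporters can bind nucleotide and bring their domains together. To time closure, though, I need to see them enter and leave that state, and these traces end when a dye dies. An ABC exporter without its substrate can take tens of seconds per cycle. With an illustrative 30-second closed lifetime, only about 10% of closed molecules would open before bleaching, so flat traces are what I would expect.

Could the surface be freezing the protein? It would have to arrest nearly every molecule while still allowing the ATP response. Since the tethers attach to lipids and the protein sits in a bilayer above PEG, I think that unlikely. Switching much faster than 10 ms could also give a steady, averaged level, but that fits poorly with a dimer holding two ATP molecules at its interface.

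I would check that the buffer contains enough magnesium for 10 mM ATP, since none is mentioned. Without it, ATP can support closure with little hydrolysis, and the lifetime would not describe normal cycling.

My reading is that ATP closes the domains and that closure usually outlasts the roughly three-second observation window. Three seconds is the bleaching time and should not be reported as the closed lifetime. Next I would lower the excitation power and use 100 to 500 ms bins, or shutter the laser between brief readings every second or two, to spread the photons over minutes. I would treat bleached dwells as censored and compare the resulting rate with ATPase turnover in the same buffer and at the same temperature. If transitions remain rare, I would wash out ATP and follow the loss of the high-FRET population in fresh fields, which times reopening without needing any one dye to survive.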